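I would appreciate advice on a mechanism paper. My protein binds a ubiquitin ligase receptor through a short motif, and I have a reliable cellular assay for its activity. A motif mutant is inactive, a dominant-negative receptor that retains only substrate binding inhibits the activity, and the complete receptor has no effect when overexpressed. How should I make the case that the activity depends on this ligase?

Destroying a motif and covering it can each exclude all of its partners, so your results demonstrate motif dependence alone. The complete receptor is an inconclusive control because its occupancy may differ.

1. Knock down the receptor's paralogs, alone and jointly, with independent siRNAs. Measure depletion and verify that a known ligase-dependent process stops.
2. Under each treatment, divide the readout with your protein by that without it. Judge this against one and against the control-siRNA value. Track the target's abundance and location separately from function.
3. Rescue any loss with siRNA-resistant receptor. Treat surviving activity as unresolved, since leftover receptor can be enough.
4. Put most of your effort into deleting all paralogs and re-expressing the receptor, testing wild-type and mutant protein in each line.

Claim ligase dependence if deletion reduces wild type to the mutant's level and re-expression reverses this. If wild type stays ahead, the motif probably also acts without the ligase.

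Experience here comes from one protein and varies among laboratories, so establish the answer in your own system.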